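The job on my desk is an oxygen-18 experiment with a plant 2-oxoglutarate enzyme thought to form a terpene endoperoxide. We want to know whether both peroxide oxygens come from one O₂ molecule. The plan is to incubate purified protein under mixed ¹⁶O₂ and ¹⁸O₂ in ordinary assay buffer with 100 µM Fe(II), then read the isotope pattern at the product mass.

Before spending labelled gas, I need to know whose isotope pattern I would be reading. That much iron makes NvfI yield a same-mass isomer instead of its endoperoxide. My own view is that free iron breaks and rearranges the peroxide. If our enzyme follows suit, I would be tracing oxygen into the wrong molecule.

I will purify without EDTA, run unlabelled reactions with and without added iron, and compare retention times against the plant metabolite. Unless the products agree, I will do the labelling unsupplemented, once I have confirmed that peak's identity.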